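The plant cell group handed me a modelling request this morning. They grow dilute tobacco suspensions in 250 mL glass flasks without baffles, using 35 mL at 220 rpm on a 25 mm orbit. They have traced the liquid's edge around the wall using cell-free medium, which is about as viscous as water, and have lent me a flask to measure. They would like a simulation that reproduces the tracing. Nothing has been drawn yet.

The usual start is a quarter torus with a cone on top, but that builds in a kink absent from the glass. A paraboloid estimate would tell me to ignore a wall shift below a millimetre. In moving liquid, though, it can take up to about 15 mm off the crest and tail and add a spurious shoulder, probably by upsetting flow over the seam. Agreement with an inviscid model of the same shape would not warn me.

My main effort therefore goes into the profile. I need the largest inside radius R, corner radius r and cone tilt α from vertical. I will carry the arc round by 90° + α and attach the cone at height r(1 + sin α), radius R − r(1 − cos α), where their slopes agree.

The solver will be volume-of-fluid with k-ω SST and 140 µm cells at the wall. Shaking enters as a rotating horizontal acceleration, (2πn)²d₀/2, or about 6.6 m/s² for n = 3.67 per second and d₀ = 0.025 m.

For the outline, I will follow the height of liquid fraction 0.5 against angle from the centrifugal force, sampling 0.05 to 1 mm inside the wall. Flat curves represent film, so I will work inward to a stable shape.

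I will then inspect front, crest and tail in turn, allowing the crest to be 3 mm low. Tails are always uncertain, but a sagging one with a shoulder at seam height sends me back to the drawing. Contact angle, surface tension and resolving the water film are unlikely to help.

My last check sets total viscous plus turbulent dissipation against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), with d = 2R, fill volume V, density ρ, viscosity η and Re = ρnd²/η.

The kink's cost at this particular speed and fill is unknown. If the group wants that number, I can run the kinked shape as well.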